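A slower band on a blot shows that the yeast protein Chk1 has been phosphorylated after DNA damage. Wild type shifts visibly, but a weakly phosphorylated mutant may reveal nothing until it is enriched and probed with a phospho-specific antibody. Seeing a strong control never establishes that a weak signal would be seen.

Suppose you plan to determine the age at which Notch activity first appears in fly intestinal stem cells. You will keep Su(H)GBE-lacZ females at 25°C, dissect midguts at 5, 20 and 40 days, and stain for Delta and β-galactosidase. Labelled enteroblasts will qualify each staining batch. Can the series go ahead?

This design also accepts negatives on the strength of a bright control, so it can confuse crossing a detection limit with switching on. Enteroblasts correspond to wild-type Chk1, and stem cells to the mutant. You would date the onset too late, or find none.

Stem cells already have low baseline Notch activity, which this reporter misses. Revise the plan first:

1. Substitute E(spl)mβ-lacZ, which labels stem cells weakly and enteroblasts strongly.
2. Identify stem cells by small size and Delta, since both types will contain β-galactosidase.
3. Subtract the median of age-matched reporter-free cells, and plot continuous intensities.
4. Induce Notch RNAi in adult progenitors for up to a week, beside temperature-matched controls, and verify that the stem cell signal is lost.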